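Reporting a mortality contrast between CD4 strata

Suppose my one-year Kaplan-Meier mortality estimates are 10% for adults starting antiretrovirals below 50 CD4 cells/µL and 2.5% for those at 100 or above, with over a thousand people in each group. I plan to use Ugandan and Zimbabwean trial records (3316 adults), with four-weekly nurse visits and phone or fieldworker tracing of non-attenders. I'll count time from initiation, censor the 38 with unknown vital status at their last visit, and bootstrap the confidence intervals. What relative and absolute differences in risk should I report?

Let's put the arithmetic up first. Dividing 10% by 2.5% gives a risk ratio of 4, and subtracting gives 7.5 percentage points. With roughly a thousand people per group, we're comparing about 100 deaths with about 25.

Now, censoring assumes that those who vanished had the same outlook as those who stayed, and people may vanish because they are dying. How much could that hide? The 38 are only 1.1% of the cohort, or roughly 11 per thousand if spread evenly. If every one died, the risks would become about 11% and 3.6%, leaving the difference almost unchanged and the ratio near 3. If a third died, we'd have a ratio of about 3.6. If losses were concentrated among the sickest, low-CD4 patients, we'd be slightly understating the contrast.

We can push harder by putting all 38 in the higher-CD4 group and counting them all as deaths. Its risk reaches about 6.3% at most, still well below 10%. Erasing the gap takes roughly 75 hidden deaths, so we run out of missing people halfway there. That allocation is implausible anyway, and four-weekly visits with active tracing leave little room for other unrecorded deaths.

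For scale, sampling uncertainty at a thousand per group gives rough 95% intervals of 2.6 to 6.2 for the ratio and 5.4 to 9.6 points for the difference. Plausible effects of the missing outcomes sit comfortably inside those.

So we report that adults starting below 50 cells/µL had four times the one-year risk of death of those starting at 100 or above, an absolute excess of 7.5 percentage points, or 75 more deaths per 1,000 starting treatment. We attach your bootstrap intervals, call the ratio a risk ratio, and state that 38 people were censored with unknown vital status.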